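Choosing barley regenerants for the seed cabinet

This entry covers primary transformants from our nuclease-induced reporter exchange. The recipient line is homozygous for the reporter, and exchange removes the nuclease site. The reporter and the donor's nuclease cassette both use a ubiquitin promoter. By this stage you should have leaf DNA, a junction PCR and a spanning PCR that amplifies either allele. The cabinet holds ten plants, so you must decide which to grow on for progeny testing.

Give first place to plants with a fully resistant amplicon and a junction of any size.

1. Map all primers against the complete transferred DNA. A promoter primer outside the homology arm can still bind the nuclease cassette. Recombined donor can therefore give a correct junction from a random insertion, which template-switching controls cannot expose.

2. Digest each spanning product beside a recipient-line control. The control must cut completely, or resistance means nothing. Divide cut signal by total signal and record roughly 0, 50, 75 or 100%.

3. Write down junction sizes and retain oversized bands. Some represent donor inserted into donor, but others represent targeting with end joining on this side and homologous recombination on the other.

4. **Load the cabinet with junction-positive plants scoring 0% first.** Loss of both sites probably signals the strong, early cutting that favors heritable replacement. Use 50% plants for spare places, and put 75% and 100% plants last. Although a 50% plant with a correct junction looks like the ideal heterozygote, it often reflects randomly integrated donor, ectopic targeting or changes absent from the germline.

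5. Self each plant and sample about twelve offspring. A nonchimeric heterozygote gives at least one replacement homozygote with probability 1 − 0.75^n, which is 97% when n is twelve. Sample more if chimerism is likely.

6. Find offspring that fail the original-allele PCR but keep the junction. Confirm by size or sequencing that the spanning product is solely donor-derived, because end joining can also remove the original site. A junction that segregates independently of the target lies elsewhere.

7. Examine both ends by DNA blotting and long-range PCR, since an event can be correct on only one side.

This order rests on little evidence and only enriches for replacement. Log progeny outcomes against digest scores to check it here. Do not use it without break induction, and reconsider half-cut plants if a new donor cannot recreate the junction.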